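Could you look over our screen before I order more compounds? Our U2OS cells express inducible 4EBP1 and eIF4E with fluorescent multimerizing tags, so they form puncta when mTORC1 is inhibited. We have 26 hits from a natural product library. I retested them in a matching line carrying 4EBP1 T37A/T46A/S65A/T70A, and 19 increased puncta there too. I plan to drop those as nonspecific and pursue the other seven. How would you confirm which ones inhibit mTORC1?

Puncta increase in both lines when a compound causes aggregation, but also when it really inhibits mTORC1. In this kind of reporter, the four-alanine mutant (4A) still responds to inhibition, probably through additional regulated sites. It is neither always on nor a valid counter-screen, so keep all 26 candidates.

1. Build an always-on control by changing every serine and threonine in 4EBP1 to alanine. This matters most. The extra sites are unmapped, so a single guess such as S83A is unreliable. Replacing the RAIP docking motif (residues 13–16) with alanines also works, but is less well characterized.
2. Make Y54A/L59A, which disrupts eIF4E binding, as your always-off control. It should expose aggregation that a saturated always-on line could hide. Aspartates at the four major sites leave a mild response at high expression.
3. Make a version that retains the four major sites, with alanines at all other serines and threonines. It should behave like wild type, showing that heavy mutation does not force clustering.
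4. Treat each construct, including 4A, with vehicle or 50 nM Torin1 for about 12 hours. Expect a half-time near two hours in U2OS, and settle dose and duration using wild type.
5. Titrate induction and compare matched fluorescence bins. Score the percentage of cells with more than ten puncta, adjusting for background, in three replicates of about 50 cells. Roughly 70–90% of inhibited wild-type cells should be positive. Accept the always-on line only if it scores equally high with and without Torin1.
6. Retest your hits against the new controls, then blot endogenous phospho-S6K and phospho-4EBP1, since phosphatases also affect puncta. Do not reject hits for slow washout, because real puncta can persist for hours.

The evidence covers one cytosolic design in U2OS and 293T cells, and other labs' results are mixed. Step 4 will tell you how strongly your own 4A line responds.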